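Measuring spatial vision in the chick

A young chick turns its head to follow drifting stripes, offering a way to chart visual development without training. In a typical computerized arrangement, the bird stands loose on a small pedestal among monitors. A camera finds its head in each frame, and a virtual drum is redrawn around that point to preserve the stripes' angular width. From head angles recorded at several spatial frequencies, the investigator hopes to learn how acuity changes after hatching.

In these recordings, the head moves the display, and the display can move the head. An abrupt relocation of the drum expands part of the pattern, much as an approaching predator's image expands. If the bird recoils, the drum relocates again, and an oscillation can replace the smooth following being measured. Minimizing lag therefore risks spoiling the measurement.

The remedy is an intentionally sluggish center, c[t] = (p[t] + ... + p[t−N+1])/N, where p is head position and N initially covers about 0.7 seconds of frames. Only the center is filtered, while rotation and scored angles bypass the calculation. Speed-adaptive filters are unsuitable because they smooth least during a recoil.

Choose the final N with living birds, as recordings cannot respond. Examine head and center traces for chains of shift, recoil and further shift. Raise N until these vanish, then hold it constant across ages. This check matters because the effect is known only qualitatively, from mice.

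The cost is usually modest: trailing by 10 mm with screens 250 mm away briefly changes spatial frequency by up to about 4%.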